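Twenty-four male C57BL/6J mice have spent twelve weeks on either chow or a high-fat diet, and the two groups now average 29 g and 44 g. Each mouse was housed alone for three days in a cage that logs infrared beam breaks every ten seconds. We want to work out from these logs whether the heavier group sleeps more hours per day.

Most people would first score every stretch of at least 40 seconds without a break as sleep. But beams register movement, so for each mouse:

Scored sleep = EEG sleep + b,

where the bias b is wake scored as sleep minus sleep scored as wake. Averaging and subtracting gives:

Scored difference = EEG difference + (mean obese b − mean lean b).

Good agreement in lean mice constrains only lean b. Stillness might seem to make the bracket positive, but it can be negative enough to cancel the one to two extra hours obese mice sleep daily. Wider bodies may break beams with smaller movements, though that is untested. Cutoffs of 20, 30 and 50 seconds also fail.

The logs thus supply one equation with two unknowns. Report them as locomotor activity per mouse, by light phase and in two-hour bins, and obtain the sleep difference from EEG/EMG. Counts cannot fill the gap, since diet can change sleep without a matching change in movement. Adopt a proxy only if simultaneous EEG shows that the bracket is small relative to the expected effect in each phase.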